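A flat TNFα result seems to say that a T cell receptor ignores normal cells. It may not: the T cells can be discharging their granules without making much of this cytokine, probably because discharge is more easily triggered.

Similarly, a phage that forms no plaques on a bacterium may still reproduce in it. Making a plaque takes the further feat of spreading through agar before the lawn matures, so plate tests can leave real hosts off the list.

Both negatives come from waiting for a consequence that need not follow.

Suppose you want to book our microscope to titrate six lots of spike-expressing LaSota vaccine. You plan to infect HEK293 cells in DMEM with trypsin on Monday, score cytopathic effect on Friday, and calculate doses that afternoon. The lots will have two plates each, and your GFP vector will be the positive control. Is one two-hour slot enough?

The booking depends on when, and whether, infection becomes visible. Cell damage is your cytokine or plaque, and on Friday many infected wells will lack it. HEK293 takes until about day 7 to become readable, and even then this vaccine may show only isolated rounding. Your titers would be low and your doses too large. Your GFP control could read well on day 7 without exposing the problem.

We therefore ask you to change cells before booking, though not to DF-1, which may never show an effect. Seed adherent Vero the day before infection, at 15,000 per well in serum-free VP-SFM with glutamine. Use 1 µg/mL TPCK-trypsin, including in mocks, and the vaccine itself as the control. Reserve Friday and the following Monday to score aggregates and monolayer disruption, then calculate doses.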